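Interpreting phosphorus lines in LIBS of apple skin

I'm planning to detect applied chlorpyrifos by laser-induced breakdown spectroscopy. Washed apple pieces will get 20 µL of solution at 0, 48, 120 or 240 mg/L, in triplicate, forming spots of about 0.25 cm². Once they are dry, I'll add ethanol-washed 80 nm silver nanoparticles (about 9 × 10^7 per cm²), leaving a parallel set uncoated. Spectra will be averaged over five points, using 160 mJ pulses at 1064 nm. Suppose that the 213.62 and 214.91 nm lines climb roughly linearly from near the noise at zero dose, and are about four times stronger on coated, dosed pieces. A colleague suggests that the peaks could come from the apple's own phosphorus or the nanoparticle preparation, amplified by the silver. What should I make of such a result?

You should read it as phosphorus from the applied chlorpyrifos, with the silver enhancing the signal about fourfold.

Your colleague's sources would matter if they produced strong peaks without pesticide or increased with dose. However, the apple tissue is comparable throughout, and every coated piece receives the same nanoparticle loading. Their phosphorus would therefore add a roughly constant background, which the silver would also amplify on the coated zero-dose pieces. Those blanks are near the noise, so that contribution is small, and it cannot explain a linear rise in both lines.

Subtract the matching blanks and use the coated series as your calibration, which spans roughly 4–19 µg of chlorpyrifos per cm².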